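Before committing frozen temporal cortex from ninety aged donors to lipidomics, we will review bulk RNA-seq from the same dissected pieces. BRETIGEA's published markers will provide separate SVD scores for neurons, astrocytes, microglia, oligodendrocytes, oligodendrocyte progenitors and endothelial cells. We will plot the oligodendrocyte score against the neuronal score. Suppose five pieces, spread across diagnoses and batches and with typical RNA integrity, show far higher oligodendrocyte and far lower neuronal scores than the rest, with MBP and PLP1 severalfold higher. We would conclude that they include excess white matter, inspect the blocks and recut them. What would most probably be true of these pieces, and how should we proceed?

These scores summarise relative marker expression, so reading them as composition assumes that the markers mainly track how much of each cell type is present. BRETIGEA was built for brain tissue, including human cortex, and aged temporal cortex is well within its intended use. An SVD score has no absolute scale and its sign needs orienting, but severalfold higher MBP and PLP1 confirm both the direction and a substantial difference.

Could neurodegeneration produce this? Losing neurons raises the glial share of RNA, yet I would expect that to follow diagnosis and to feature astrocytes and microglia, without such a large rise in myelin transcripts. Degradation can depress neuronal signal, but RNA integrity is typical, and the spread across batches argues against a processing artefact. Remyelination could raise myelin gene expression, although it hardly explains five extreme pieces with a reciprocal neuronal fall.

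That leaves anatomy. The cortical ribbon is only a few millimetres thick and folds, so a frozen cut easily takes underlying white matter, which is rich in oligodendrocytes and poor in neuronal cell bodies. A cut weighted toward the deep, more myelinated layers would push in the same direction, usually less strongly, and inspection would address that too. Five such cuts among ninety seems entirely plausible. Because the RNA came from the same pieces intended for lipidomics, it speaks to the material that matters. Extra myelin would markedly increase galactosylceramides, sulfatides and cholesterol, potentially swamping disease differences.

I think it very likely that these five pieces contain excess white matter, and I would inspect the blocks and recut from clearly identified grey matter as planned. The original RNA scores will no longer describe the replacements, so I would not carry those five scores forward as lipidomics covariates. The other eighty-five pieces can proceed.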